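Brightfield image analysis is meant to measure bacterial biofilm by picking out dark objects in a culture well. After viruses burst some of the cells, however, even mutants that cannot make biofilm matrix can clump, possibly pushed together by released polymers. The software accepts the clumps, and the mutants' defect is hidden.

Automated pollen scoring takes small stained objects to be viable grains. Some plant varieties also carry stained blobs, probably expelled cytoplasm, which enter the count and make their pollen look healthier than it is, however many slides are scored.

Both methods recognise a form without establishing its contents. Because the impostors are commoner in some groups, they distort comparisons as well as totals.

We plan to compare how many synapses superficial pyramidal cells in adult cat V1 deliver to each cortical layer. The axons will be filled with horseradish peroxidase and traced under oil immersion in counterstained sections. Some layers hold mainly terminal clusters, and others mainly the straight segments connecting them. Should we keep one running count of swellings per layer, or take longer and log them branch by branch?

This count also rests on form alone. Synaptic boutons correspond to the true biofilms and grains, and the layers to the strains being compared. The impostors are known from electron microscopy: swellings with mitochondria but no vesicles, which make up almost half of those on linking segments and hardly any in clusters. A running count would flatter layers that the axon mostly passes through.

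Log by branch. Size cutoffs can remove the clumps and blobs, but none is established for these swellings, so the correction goes by location.

1. Label each branch as cluster or linking segment, and note its layer.
2. Count its swellings using a fixed, recorded inclusion threshold.
3. Within each layer, add the cluster count, at about one synapse per swelling, to 0.55 times the linking count.
4. Check whether the ranking of layers holds as the linking factor moves from 0.4 to 0.7.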